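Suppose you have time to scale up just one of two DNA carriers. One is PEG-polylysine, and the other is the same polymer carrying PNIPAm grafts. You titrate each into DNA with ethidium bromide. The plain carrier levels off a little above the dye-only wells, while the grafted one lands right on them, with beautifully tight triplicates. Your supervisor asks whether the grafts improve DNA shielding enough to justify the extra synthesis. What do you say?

You can't rank them yet. Such grafted copolymers can dim ethidium themselves, perhaps by a quarter, so a well that matches dye alone may still hold plenty of accessible DNA. Your apparent winner might just have a darker background. That quarter is tentative, so measure each polymer with dye and no DNA, at every concentration, under identical conditions. Subtract that reading from its matching sample, divide by the difference between free DNA with dye and dye alone, and multiply by 100. Compare those curves before you commit to the synthesis.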